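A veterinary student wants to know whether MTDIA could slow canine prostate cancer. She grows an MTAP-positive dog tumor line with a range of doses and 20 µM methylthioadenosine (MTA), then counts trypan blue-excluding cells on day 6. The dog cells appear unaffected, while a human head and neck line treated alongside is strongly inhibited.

1. Can she conclude that the dog line is resistant?

No. Cells unaffected at six days can show nanomolar sensitivity by twelve, possibly because extra MTAP protects them temporarily. The human line may simply respond faster.

2. What should she do next?

She should treat for at least 12 days, replenishing medium, drug and MTA every two days. Every fourth day, she should count, replate and compare split-corrected totals with MTA-only cultures.

3. Is twelve days certainly enough?

No. That timing rests on a few human lines, so she should continue while the IC50 keeps falling.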